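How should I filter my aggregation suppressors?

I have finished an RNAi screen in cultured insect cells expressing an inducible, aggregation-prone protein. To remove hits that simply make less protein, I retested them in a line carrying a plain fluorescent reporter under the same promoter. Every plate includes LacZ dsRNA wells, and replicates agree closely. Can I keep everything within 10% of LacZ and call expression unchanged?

Best answer: First find out whether LacZ dsRNA leaves expression unchanged. A single short match to a host transcript may lower the reporter, and every replicate would share that bias.

If the control gives a fraction c of the neutral signal, a tolerance t admits losses up to 1 − c(1 − t). Supposing c were 0.8, your 10% would really be 28%.

1. Plate LacZ, an unrelated control dsRNA and untreated cells together, inducing them identically.
2. Estimate each control's ratio to untreated cells, with confidence intervals from independent experiments. Include per-cell intensity, since percent positive can hide dimming.
3. If all agree well within 10%, keep your filter. If both dsRNAs are equally low, suspect a general treatment effect and keep a dose-matched baseline.
4. If only LacZ is low, provisionally multiply each hit's ratio by c. Retest survivors in both lines against a validated control, preferably without 19-nucleotide host matches on either strand.

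The evidence for this problem is thin, so yours may be fine. Until you check, write "indistinguishable from LacZ dsRNA, whose neutrality is untested."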